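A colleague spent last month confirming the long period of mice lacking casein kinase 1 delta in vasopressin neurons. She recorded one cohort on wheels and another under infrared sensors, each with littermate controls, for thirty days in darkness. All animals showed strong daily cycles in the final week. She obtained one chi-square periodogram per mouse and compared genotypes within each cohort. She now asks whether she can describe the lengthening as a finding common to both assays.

Accept the analysis and report the longer period in both assays. She should present each mouse's period and the mutant-minus-control difference, with a confidence interval, for each cohort. If she wants a combined estimate, she can fit period against genotype and cohort, after checking that the two differences are similar.

The choice of assay would need more attention if the rhythms were fragile. Mice without Bmal1 in these same neurons tend to stay faintly rhythmic under sensors, yet most stop running rhythmically on wheels during the second or third week of darkness. For them, one periodogram across the month can certify a rhythm that has already gone. Her mice were all cycling strongly in the final week under both instruments, so each periodogram describes a rhythm that lasted. Separate early and late scoring would not alter her conclusion, and no further cohort is needed.

Agreement between assays is not uniform across laboratories, so she should check it in her own data by plotting the two estimates side by side with representative actograms.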